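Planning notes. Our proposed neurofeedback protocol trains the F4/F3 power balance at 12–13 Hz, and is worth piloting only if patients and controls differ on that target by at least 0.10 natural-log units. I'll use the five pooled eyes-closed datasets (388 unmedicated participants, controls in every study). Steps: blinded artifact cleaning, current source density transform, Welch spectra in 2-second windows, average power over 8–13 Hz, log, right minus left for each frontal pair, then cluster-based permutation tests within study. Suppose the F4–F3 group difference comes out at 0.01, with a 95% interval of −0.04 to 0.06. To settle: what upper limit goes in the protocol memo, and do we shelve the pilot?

The interval excludes 0.10, but it describes 8–13 Hz, and we intend to train 12–13 Hz. Can one bound the other? That would require the group difference to be similar across the band, or the top slice to dominate its power. We can't assume the first, and the second is unlikely, because eyes-closed alpha usually peaks near 10 Hz and has fallen steeply by 12 Hz.

Since I average power before taking logs, each frequency counts roughly in proportion to its power. If 12–13 Hz supplies a tenth of the total, as a rough guess, a difference of 0.10 confined there would move the broad-band result by about 0.01. That is exactly our supposed estimate. Even 0.30 would appear as about 0.03, well inside the interval. Blinding and a large sample don't undo this dilution, and permutation tests across electrode pairs can't recover frequencies already averaged together.

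The fix needs no new recordings. Two-second windows give 0.5 Hz spacing, so I can extract 12–13 Hz from the existing spectra, compute ln(F4) minus ln(F3), and estimate the group difference accounting for study. If that interval lies wholly within ±0.10, we shelve the pilot. If it lies wholly beyond the threshold, our criterion is met, and if it straddles it, the question stays open.

The memo gets no upper limit for the target yet, and 0.06 is labelled as applying only to 8–13 Hz. We don't shelve the pilot on this result.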